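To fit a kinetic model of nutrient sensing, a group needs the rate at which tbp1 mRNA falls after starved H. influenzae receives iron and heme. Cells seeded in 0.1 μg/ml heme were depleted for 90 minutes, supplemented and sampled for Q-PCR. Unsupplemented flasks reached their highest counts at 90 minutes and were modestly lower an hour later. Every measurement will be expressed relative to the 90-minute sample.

For exponential decline, k = ln(R₀/Rₜ)/t, where R is normalized transcript abundance. An error of factor f in R₀ therefore shifts k by ln(f)/t. Now, R₀ depends on RNA recovered from starved cells, whereas counts record only their ability to recover on rich agar. RNA can thus be erratic while counts peak, and the later decline casts doubt on R₀ itself. Counts cannot supply f, so the correction must be experimental. Reseed at about 2 μg/ml heme, confirm sustained viability and reproducible baseline RNA and transcript yields across independent cultures, and then fit k.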